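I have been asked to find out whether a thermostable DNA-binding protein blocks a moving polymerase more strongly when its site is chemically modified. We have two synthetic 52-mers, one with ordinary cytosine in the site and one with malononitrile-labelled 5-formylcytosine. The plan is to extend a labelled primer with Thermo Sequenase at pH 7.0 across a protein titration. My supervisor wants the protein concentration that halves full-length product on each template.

I should run both titrations with dATP lowered to 37.5 µM and dGTP raised to 150 µM, leaving dCTP and dTTP at 75 µM each. Otherwise, stops caused by the label could be credited to the protein, and I would have less full-length signal to follow.

My reason is that the enzyme can put A or G across from this adduct at neutral pH, and it hesitates once it has put in A. Supplementing dATP because the label "reads as T" would deepen that background. Tilting the competition towards G lets more chains continue.

Before adding protein, I'll try 4 pmol template, 3 pmol primer and 2 U polymerase in 10 µL for two hours at 60 °C. These conditions have only qualitative support on short synthetic DNA, so that control matters. If stalled product remains heavy relative to full-length product, I'll reduce dATP:dGTP further, backing off if dATP shortage creates fresh stops.

Some pausing may survive. I'll therefore normalise each curve to its own protein-free lane before fitting the halfway concentration.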